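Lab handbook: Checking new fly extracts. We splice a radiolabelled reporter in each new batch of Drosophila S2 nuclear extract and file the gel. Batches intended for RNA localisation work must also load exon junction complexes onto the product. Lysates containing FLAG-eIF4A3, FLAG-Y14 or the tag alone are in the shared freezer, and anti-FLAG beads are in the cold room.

1. Add tagged lysate before splicing, because these subunits barely exchange afterwards.
2. Skip crosslinking. MAGOH–Y14 locks eIF4A3 around RNA tightly enough to survive Empigen BB, so even indirectly bound Y14 recovers spliced mRNA.
3. Immunoprecipitate half in mild buffer and half with 1% Empigen throughout binding and washing. Mild buffer alone also captures eIF4A3 loosely attached to spliceosomes.
4. Score Empigen-resistant signal above tag-only background as deposition.
5. Run human extract alongside and compare yields, because the evidence for resistance comes from human proteins.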